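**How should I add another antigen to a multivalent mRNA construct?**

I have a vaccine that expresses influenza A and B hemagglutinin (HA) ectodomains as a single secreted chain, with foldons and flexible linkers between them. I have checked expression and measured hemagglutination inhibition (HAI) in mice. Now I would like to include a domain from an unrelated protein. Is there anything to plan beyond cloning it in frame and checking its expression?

Keep B HA directly after the signal peptide, and put your new domain at the C-terminus. A sensible default is B, H3, H1, then the addition.

Foldons and flexible linkers make the antigens look independent on a map. However, a domain placed upstream can lower HAI against B even when B has a foldon on each side and generous spacing. The next HA along can lose titer too. One untested explanation is that B HA needs a free, properly processed N-terminus.

Go on joining whole ectodomains with foldons flanked by glycine-rich linkers, preferably with a long linker after each foldon. Three foldons in a chain are workable, and linker length is a smaller concern than order.

After confirming full-length secretion, immunize with the old and new constructs side by side and run HAI for every strain. Take the difference in mean log2 titers, new minus old, and raise 2 to that difference and to its confidence limits. This gives the geometric mean ratio and its interval.

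The supporting evidence is thin and comes from mice, so try an unfamiliar domain at both ends if you can. If fusion weakens responses, co-formulate it as a second mRNA.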